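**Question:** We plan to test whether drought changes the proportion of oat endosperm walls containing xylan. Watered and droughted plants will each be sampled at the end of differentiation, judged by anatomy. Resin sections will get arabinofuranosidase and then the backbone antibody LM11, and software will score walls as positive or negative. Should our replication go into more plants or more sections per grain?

**Best answer:** Drought can shift development, but staging by anatomy deals with that. What concerns me is that a negative score means only that a probe didn't attach. Covered targets score negative in every replicate, so averaging won't help. Amyloid fibrils grown with an amphipol polymer, for example, can be plentiful yet hardly light up their reporter dye, possibly because the polymer coats them.

Your equivalent is xylan in the three to four layers beneath the aleurone, which stays almost invisible to LM11 after arabinofuranosidase. You would underestimate the proportion, and if drought alters the covering, you could mistake that for redistributed xylan.

Favor more plants, but first spend a few adjacent sections on pretreatment. Those layers stain strongly following NaOH, probably because it takes off acetyl groups. Use 2 M urea for 30 minutes, wash, then test 0.1 M NaOH for 30–60 minutes at room temperature and rinse until neutral. Find the mildest condition giving plateau labeling in both groups, and estimate your variance and plant numbers from sections treated that way.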